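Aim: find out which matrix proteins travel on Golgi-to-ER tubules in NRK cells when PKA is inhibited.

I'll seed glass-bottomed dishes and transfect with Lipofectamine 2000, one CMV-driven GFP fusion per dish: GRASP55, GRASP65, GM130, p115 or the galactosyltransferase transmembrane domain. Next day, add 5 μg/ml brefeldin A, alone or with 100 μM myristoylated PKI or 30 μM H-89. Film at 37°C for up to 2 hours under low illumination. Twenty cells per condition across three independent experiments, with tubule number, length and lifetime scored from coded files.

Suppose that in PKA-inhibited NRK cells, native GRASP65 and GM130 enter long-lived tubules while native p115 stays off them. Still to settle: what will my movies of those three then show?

Let's follow each fusion from translation to the tubule we score. First it has to reach the Golgi. GRASP65 needs its myristoylated N-terminal glycine, and GM130 binds GRASP65 through its extreme C-terminus, so we want GRASP65-GFP and GFP-GM130. Blocking those ends could leave the fluorescence behind in the cytosol, but these are the usual orientations, and we would spot failed targeting before adding any drug.

Next, where does the surplus from the CMV promoter go? Once binding sites fill, it mostly adds cytosolic haze, and at high levels it can aggregate or distort the Golgi. That might shift tubule numbers or lifetimes. To change which proteins we call passengers, though, it would have to override sorting even in dim cells with normal ribbons, which is unlikely. We are also supposing that the tubules form with native proteins, and the galactosyltransferase dishes give us a comparison without any extra matrix protein.

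Then we add the drugs and membrane moves into tubules. Tagged GRASP65 and GM130 have the same attachments as their native counterparts, so they should go along. Could GM130 drag excess GFP-p115 with it, since the two bind? Native p115 already has that opportunity and stays off, and the fusion should obey the same regulation. Modest overexpression is unlikely to turn that exclusion into a visible coat. With one fusion per dish, we aren't supplying extra GM130 in those cells either.

So we should see GRASP65 and GM130 moving out along long-lived tubules with PKI or H-89, compared with brief tubulation in brefeldin alone. GFP-p115 should remain in Golgi remnants or puncta and the cytosol, without outlining tubules. The tubules will still be present in those cells, just unlabelled, which we can confirm by fixing after filming and staining for GM130.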